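Cells react to the means by which we put genes into them, and the reaction gets recorded as biology. Today's reading was on cotton seedlings, where the Agrobacterium carrying a reporter also induces wound genes. Nobody knows why some strains give more signal, but those strains provoke more wound response too. Extra seedlings wouldn't remove that, since every one gets inoculated.

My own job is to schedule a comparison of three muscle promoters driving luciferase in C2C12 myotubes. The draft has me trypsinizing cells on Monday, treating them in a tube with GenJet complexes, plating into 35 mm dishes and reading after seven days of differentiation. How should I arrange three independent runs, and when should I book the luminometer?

Here again, every sample passes through a harsh delivery step, so any response to it will repeat faithfully across runs. My equivalent of inoculation is detachment plus concentrated polymer, though I wouldn't assume a shared mechanism. C2C12 cells treated this way form few myotubes and express little, probably from stress. Promoters that depend on differentiation would look weak three times over.

So I'll build the calendar around transfecting attached cells. On Monday evening I'll seed 300,000 per dish, aiming for 95% confluence on Wednesday morning. I'll complex 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes, then add it to monolayers just covered by a further 200 µL. They get 20 minutes at 37°C, then 3.5 hours with 2 mL growth medium, then differentiation medium, changed daily. I'll start runs in three successive weeks, each with all three promoters, and book the Wednesday after each transfection.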